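A tumor cell in the bloodstream can wear CD45, the protein used to recognize white cells, probably after receiving it in their vesicles. Counting protocols then discard it, especially in advanced disease. I note that who carries a marker depends on circumstances, even when the marker's name stays the same.

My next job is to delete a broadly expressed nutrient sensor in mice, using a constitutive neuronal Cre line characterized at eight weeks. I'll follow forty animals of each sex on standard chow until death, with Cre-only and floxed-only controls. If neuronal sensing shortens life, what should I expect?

I'm extending a label's meaning far past the age at which it was established, and any new cells that acquire it will be mistaken for the old ones. Cre is my CD45, but it chooses cells for alteration, so the error would overcredit neurons. I expect longer lives, yet deletion elsewhere could produce them too. Because deletion is permanent, even brief stray expression would count.

In worms, "neuronal" *rab-3* transgenes can express in the intestine from about adult day 5, and a *rab-3p::sid-1* strain can respond to intestinal RNAi, leaving lifespan effects attributable to either tissue or both. For my mice that is only a reason to check. I'll assay the deleted allele across organs at 2, 12 and 24 months, use a recombination reporter to identify the cells, and name neurons only if deletion stays confined to them.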